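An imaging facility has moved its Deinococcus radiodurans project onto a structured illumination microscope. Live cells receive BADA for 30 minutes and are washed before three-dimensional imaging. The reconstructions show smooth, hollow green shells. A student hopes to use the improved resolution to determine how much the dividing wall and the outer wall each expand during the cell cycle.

Include 15 µM Nile Red during the last half of labeling, and measure wall lengths before and after a dye-free generation.

**1. Why does better resolution not suffice?**

A microscope can resolve only what is labeled. Under these conditions, BADA marks the periphery while growing septa stay essentially dark, so a hollow shell may contain two cells. Nile Red reveals the membranes between them.

**2. How does the contrast reveal expansion?**

The unlabeled septum later becomes exposed outer wall. Using central sections of newly separated pairs, measure one cell's green arc and red-only septum. After one doubling in the incubator, measure both kinds of arc around a daughter pair, leaving out the newest septum. Compare times with Mann–Whitney tests. Longer green arcs indicate peripheral expansion, and longer red-only arcs indicate septum-derived expansion.

**3. What must the student verify?**

The pattern rests on little evidence, so she should inspect each channel for initially dark septa. Labeled cultures must also double normally, and BADA must remain where it was incorporated.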